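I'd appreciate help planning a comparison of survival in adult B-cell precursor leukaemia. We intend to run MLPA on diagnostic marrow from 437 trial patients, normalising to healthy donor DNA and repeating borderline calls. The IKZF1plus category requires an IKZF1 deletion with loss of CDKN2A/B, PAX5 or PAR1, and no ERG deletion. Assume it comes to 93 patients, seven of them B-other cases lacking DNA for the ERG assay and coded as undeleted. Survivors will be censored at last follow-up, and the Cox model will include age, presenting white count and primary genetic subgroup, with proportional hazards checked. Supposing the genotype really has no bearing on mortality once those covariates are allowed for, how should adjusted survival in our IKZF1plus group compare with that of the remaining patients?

Let's start with the seven patients coded as ERG-undeleted. Any who actually carry a deletion belong in the comparison group. If IKZF1plus were harmful, including them could dilute its effect. But we are supposing it has no effect after adjustment, so swapping labels moves patients between groups with the same underlying hazard.

Could those seven differ in another way? ERG deletion marks a favourable subset of B-other disease, and running out of DNA might itself track prognosis. Let's size that up. They make up 7.5% of our group, and probably only one or two are deleted. Even if all seven had half or double the expected hazard, our ratio would shift by roughly 4 to 8%. With mortality around half, our 95% interval would span roughly 30 to 40% either way.

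Next we have the donor DNA. Normal cells in the marrow dilute deletions, and donor normalisation won't cancel that. However, diagnostic marrow is usually rich in blasts, and we already adjust for white count, so the occasional missed deletion is unlikely to create a survival gap.

We should therefore expect similar adjusted survival, with a hazard ratio near 1, allowing for sampling error. The unadjusted curves may still separate because age, white count and subgroup differ.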